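A hasty reader takes a faint, short PCR product from the plant messenger bZIP60 as proof of splicing. Yet wholly unspliced template gives that peak too, probably because hairpins disturb copying. Repeats reproduce it, and template-free blanks miss it. Any analysis that transforms its sample may manufacture the variant it seems to discover.

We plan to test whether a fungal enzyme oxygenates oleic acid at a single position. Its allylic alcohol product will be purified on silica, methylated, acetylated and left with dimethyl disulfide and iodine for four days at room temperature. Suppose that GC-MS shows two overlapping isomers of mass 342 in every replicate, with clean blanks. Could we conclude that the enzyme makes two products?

Here too, a reaction stands between the sample and the detector. The allylic acetate corresponds to the awkward template, and derivatization to the copying, although the chemistry is unrelated. Diversity will read high, so a selective enzyme could be called indiscriminate. Subtracting a background works for the faint PCR peak, but here the unintended forms are the main products.

Allylic acetates mostly exchange acetate for SMe, placing sulfur at either end of the three-carbon unit. One compound thus gives two mono(methylthio) alkenes, while tris(methylthio) products stay minor. The result would not establish two enzyme products. Proceed as follows.

1. Read spectra across the whole peak. Fragments at 86 plus each flanking group's mass locate the allylic unit.
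2. If you derivatize the free alcohol instead, examine its normal bis adduct after one day. Avoid acid hydrolysis, which destroys it and leaves mostly thioethers.
3. Hydrogenate a separate portion over Adams' catalyst before any hydrolysis, then acetylate and methylate.
4. Judge selectivity from the oxygen positions shown by that portion's alpha-cleavage ions.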